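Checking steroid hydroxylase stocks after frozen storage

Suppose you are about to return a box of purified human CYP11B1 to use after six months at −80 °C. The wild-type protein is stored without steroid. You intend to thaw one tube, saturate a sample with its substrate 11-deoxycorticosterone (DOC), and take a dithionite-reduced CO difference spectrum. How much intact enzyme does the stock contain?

The DOC in the cuvette matters. Dithionite only partly reduces DOC-saturated CYP11B1, and a healthy stock can read low. Our bet is that the missing signal belongs to enzyme left ferric, which cannot bind CO.

1. Dilute steroid-free enzyme to about 1 µM and add the detergent Cymal-5 to 5 mM. This lets the wild type convert fully.
2. Add dithionite, then CO, recording absolute spectra at each stage, since subtraction hides unreacted enzyme.
3. Look for the complex near 448 nm. A surviving 392 nm peak means incomplete reduction, while a 420 nm peak would make us suspect inactive P420.
4. Subtract the reduced spectrum from the CO spectrum. The cuvette concentration in µM is (ΔA450 − ΔA490) / 0.091 for a 1 cm path.
5. Give a separate aliquot 400 µM DOC, confirm its peak near 392 nm, and calculate A393 / 0.096. This estimate needs no reduction.

Accept the CO value if conversion is complete, P420 is absent and the estimates agree. Otherwise, label the box with the dilution-corrected A393 estimate and list the CO value as a minimum.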